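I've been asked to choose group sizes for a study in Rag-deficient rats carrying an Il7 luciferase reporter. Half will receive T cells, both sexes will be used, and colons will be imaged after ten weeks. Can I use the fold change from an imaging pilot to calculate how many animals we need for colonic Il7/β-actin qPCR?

I would be using a total to predict a ratio. When a treatment moves the denominator too, a large change can cancel out. RNA sequencing has a related trouble: dividing by library size misleads for genes that don't scale with it as assumed.

Here the epithelium makes Il7 and supplies much of the actin RNA. If it shrinks, light falls, but both qPCR terms fall together. I could end up powering the study for a decrease that isn't there.

In lymphopenic mice, restoring T cells can reverse epithelial overgrowth and dim the gut while modestly raising Il7/β-actin, probably because they consume IL-7 that was repressing its own gene. Labs' results are mixed, and in rats it's only a suspicion, so I must check. The pilot will include qPCR and epithelial cell counts from the imaged colons. I'll divide the fold change in light by that in cell number, which should point the same way as qPCR. Then I'll size the qPCR groups from their own effect and variance, using a two-sided test.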